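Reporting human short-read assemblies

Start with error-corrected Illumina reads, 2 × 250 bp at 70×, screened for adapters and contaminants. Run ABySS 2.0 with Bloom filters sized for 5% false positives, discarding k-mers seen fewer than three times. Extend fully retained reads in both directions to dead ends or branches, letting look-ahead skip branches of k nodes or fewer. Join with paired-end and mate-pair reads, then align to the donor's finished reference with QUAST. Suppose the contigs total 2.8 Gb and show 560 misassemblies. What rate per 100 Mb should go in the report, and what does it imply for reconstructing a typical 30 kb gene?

ABySS 2.0 stores k-mers in Bloom filters and walks the de Bruijn graph by asking which of the four possible next k-mers are present. A filter sometimes reports a k-mer that was never in the reads, which raises the question of whether false branches could stop contigs or join unrelated sequence. At a 5% false positive rate, roughly one step in seven will offer a false branch. However, each false node has only about a 20% chance of having a further false successor, so these branches usually die within a node or two. The chance of one lasting beyond k nodes is vanishingly small, and look-ahead skips the shorter ones. A false bridge to unrelated sequence would likewise need a long run of chance hits. The filter therefore contributes negligibly to breaks and misjoins, which arise mainly at repeats.

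Report **20 misassemblies per 100 Mb** of assembled contig sequence, calculated as 560 divided by 28. This is one per 5 Mb on average. Because the reference comes from the same donor, the count can reasonably be read as assembly error.

A 30 kb gene would contain 30,000/5,000,000 = 0.006 misassemblies on average. Assuming an even spread, that is roughly a 0.6% chance, or one such gene in 170, with more risk in duplicated regions and less in unique sequence. A typical gene will thus be free of misassemblies, although whether it lies on a single contig depends on contig length, reported separately as NGA50.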